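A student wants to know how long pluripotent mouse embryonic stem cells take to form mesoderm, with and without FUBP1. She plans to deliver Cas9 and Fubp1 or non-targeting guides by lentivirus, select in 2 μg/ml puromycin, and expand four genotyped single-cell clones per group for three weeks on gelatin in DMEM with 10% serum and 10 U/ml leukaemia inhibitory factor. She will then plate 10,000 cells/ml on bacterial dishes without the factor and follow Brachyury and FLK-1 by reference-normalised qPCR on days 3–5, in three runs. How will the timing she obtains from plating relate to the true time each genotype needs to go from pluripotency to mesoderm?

Time from plating measures time from pluripotency only if the cells are still pluripotent when plated. Mouse ES cells in serum without feeders are normally maintained in about 1,000 U/ml leukaemia inhibitory factor. Her 10 U/ml is a hundredth of that, and three weeks is ample time for widespread differentiation. The clones will probably be mixtures of stem cells, primed cells and differentiated cells before the assay begins.

Primed cells may express Brachyury early, even before her first sample on day 3, whereas cells committed elsewhere may aggregate poorly and never form mesoderm. Giving both groups the same medium does not cancel this, because clones drift differently and FUBP1 loss may itself alter the drift. Reference genes cannot correct for starting state.

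She should derive and expand the clones in about 1,000 U/ml, confirm uniform OCT4 and comparable NANOG staining, and sample from day 0. As planned, her timings will not reliably give either genotype's true time or the difference between them, and will probably underestimate the time wherever differentiation had a head start.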